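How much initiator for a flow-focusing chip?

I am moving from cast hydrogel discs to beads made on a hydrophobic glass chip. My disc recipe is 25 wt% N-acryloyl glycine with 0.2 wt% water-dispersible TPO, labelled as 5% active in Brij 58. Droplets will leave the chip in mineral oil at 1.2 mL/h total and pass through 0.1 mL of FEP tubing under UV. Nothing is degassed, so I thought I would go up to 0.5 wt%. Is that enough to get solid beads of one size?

Go down instead, to about 0.001 wt% powder, and fit a longer tube.

Your proposal puts 0.475 wt% Brij 58 into the water. A chip, like a coaxial nozzle, drips only while interfacial tension γ holds its own against drag and inertia. Surfactant lowers γ and raises the capillary number μU/γ, where μ and U are the oil's viscosity and velocity. Even 0.1 wt% powder can tip the junction into a jet that sheds irregular droplets. Your discs never had to pinch off, so they gave no warning.

Disperse 10 mg of powder in 10 g of water, and use 10 mg of that per gram of aqueous phase. Keep the monomer at 25 wt%, near pH 3, and confirm that a film gels. Oxygen arithmetic looks hopeless at this loading, but such concentrated droplets can cure given time. Residence time is lit volume divided by total flow, so you currently have five minutes. Use 0.4 mL for 20 minutes, or more if needed to reach ten film gel times.

These starting values come from a different geometry, so size about 100 beads, aiming for a coefficient of variation below 10%, and check conversion by FTIR. Add powder only if longer exposure fails.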